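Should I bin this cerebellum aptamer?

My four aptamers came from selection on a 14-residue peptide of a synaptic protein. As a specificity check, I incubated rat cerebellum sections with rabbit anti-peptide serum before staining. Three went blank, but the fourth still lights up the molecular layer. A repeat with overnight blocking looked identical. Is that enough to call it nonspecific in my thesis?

Test whether the fourth aptamer and the antibodies can occupy the peptide together. Fourteen residues can accommodate two epitopes, and your serum may recognise just one, however long you block.

Capture the serum's antibodies on protein A beads and wash. Incubate them for an hour with or without 3 µM peptide, then for an hour with 1 µM aptamer, washing three times after each incubation. Elute using 0.15 M NaOH, neutralise with equimolar HCl, and count copies in replicates by qPCR against standards. Look for a with-peptide to without-peptide ratio clearly above that of one of your blocked aptamers, which should sit near background.

You also need evidence from cerebellum. Mix 250 nM aptamer with 12.5 µM recombinant protein beforehand and apply both. This should reduce its staining but spare that of an aptamer to an unrelated protein. Follow with a homogenate pull-down and an antibody blot.

If everything agrees, write that binding is consistent with an uncovered epitope, noting that knockout tissue would be stronger evidence. For now, write "unresolved".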